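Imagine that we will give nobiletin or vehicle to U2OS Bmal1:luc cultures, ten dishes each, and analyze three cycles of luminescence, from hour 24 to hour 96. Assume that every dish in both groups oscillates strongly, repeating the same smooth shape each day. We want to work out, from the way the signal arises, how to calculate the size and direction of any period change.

Begin with the source of the light. The clock drives luciferase expression up and down, while changes in cell number and medium move the baseline slowly. The cells gradually lose synchrony, which shrinks the population's oscillation. A trace is therefore approximately a baseline, plus a decaying wave, plus noise.

Subtracting a centered 24-hour moving average removes most of the baseline, so record through hour 108 to cover the window's end. Smoothing over 3 hours reduces fast noise. What remains can be modeled as

y(t) = A exp(−kt) cos(2πt/τ + φ) + c,

where A is amplitude, k is damping rate, τ is period, φ is phase and c is a residual offset.

Could the answer depend on how we extract τ? It can with three cycles of a weak rhythm. In MCF7 Bmal1:luc cells given nobiletin, troughs and falling crossings can indicate opposite changes, and such traces call for comparing several estimators.

Here, however, both groups have strong waves of stable shape. In our equation, successive peaks are separated by τ, as are successive troughs and successive crossings in the same direction. With amplitude far above the noise, all these landmarks are well located and measure the same quantity. One fit is enough, and the steps follow.

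1. Specify the damped cosine and the analysis window before seeing the results.
2. De-trend and smooth every dish identically.
3. Fit each dish by least squares, starting τ near 24 hours, and inspect convergence and residuals as usual.
4. Calculate Δτ as mean treated period minus mean vehicle period, with a confidence interval based on dishes as replicates.
5. Permute the dish labels 10,000 times for a two-sided p-value.

Report a significant positive Δτ as lengthening, a significant negative one as shortening, and otherwise no detected change.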